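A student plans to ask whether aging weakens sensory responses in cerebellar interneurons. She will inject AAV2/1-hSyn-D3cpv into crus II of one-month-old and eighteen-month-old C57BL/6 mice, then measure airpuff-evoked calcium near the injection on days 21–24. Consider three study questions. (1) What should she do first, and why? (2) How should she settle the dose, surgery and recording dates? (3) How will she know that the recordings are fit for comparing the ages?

(1) She should run a structural pilot at both ages before fixing any dates. For each age, two or three mice get the working dose and two or three get it diluted tenfold. She takes stacks every 2–3 days from day 3 through day 27, searching for axonal blebs and missing cells.

The reason is that in young mice given 35 nL at 1–5 × 10^8 transducing units/µL, nearby interneurons are ready on days 3–4 and stay usable only until about day 6. Blebbing and death follow, judged by eye without counts. Old mice may or may not share that timing, so a late comparison could confuse aging with unequal damage.

(2) If the working dose leaves both ages intact, she keeps days 21–24. If only the dilution does, and its signal is adequate, she switches to it. Otherwise, she gives 15% D-mannitol in PBS, 30 mL/kg intraperitoneally, 15 minutes before the virus, and fits the window 24 hours later. She keeps both steps because the later surgery might contribute. In young mice this postpones the limit to about day 12 without preventing damage. She needs to pilot it at both ages to learn whether old mice tolerate it and benefit.

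A reasonable first attempt, which nobody has validated, is to habituate before surgery, begin on days 3–4 and finish by day 10, or day 5 without mannitol. Earlier pilot damage moves the finish to 2–3 days before its onset.

(3) She averages about 40 snout airpuffs with the animals awake, as anesthesia removes the response. Cells should respond, and their axons, especially the baskets around Purkinje somata, should still lack blebs 2–3 days after the final session. Brightness cannot substitute for that inspection. She should record both groups on the same days after injection, using the earlier of their two deadlines.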